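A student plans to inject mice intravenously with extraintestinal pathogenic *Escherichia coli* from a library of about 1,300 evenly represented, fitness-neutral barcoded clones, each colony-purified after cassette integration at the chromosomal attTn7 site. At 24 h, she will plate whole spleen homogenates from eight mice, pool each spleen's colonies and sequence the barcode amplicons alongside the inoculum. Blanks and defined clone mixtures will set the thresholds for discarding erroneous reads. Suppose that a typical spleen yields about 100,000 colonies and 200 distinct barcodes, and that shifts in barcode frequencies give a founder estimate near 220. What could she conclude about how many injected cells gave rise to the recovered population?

The first thing I'd check is whether one barcode means one cell. If cells carried several, the count would overstate the founders, and halving the answer would take about two barcodes per cell. But attTn7 is a single chromosomal site, Tn7 strongly resists repeat insertion, and each clone was colony-purified. An occasional exception would barely move the figure.

The opposite error is that two founders can share a barcode, which we can correct for. With 1,300 evenly represented tags, seeing 200 implies −1,300 × ln(1 − 200/1,300), or about 217 founders. That closely matches the frequency-based 220. The agreement also argues against strongly uneven growth, which would pull the frequency estimate well below the barcode count. With roughly 450 colonies per founder, few established lineages should be missed.

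She can conclude that roughly 220 injected cells gave rise to the population recovered from a typical spleen at 24 hours, with a net expansion of about 450-fold. This counts cells that left recoverable descendants, and many more may have reached the spleen and been killed.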